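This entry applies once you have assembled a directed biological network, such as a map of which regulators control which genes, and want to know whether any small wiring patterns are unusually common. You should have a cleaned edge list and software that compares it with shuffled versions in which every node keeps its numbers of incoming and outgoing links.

Run at least four independently seeded randomizations before calling anything a motif.

1. Decide first between count and concentration, which is count divided by all connected subgraphs of that size. Check which the software tests, and compute both if possible. Shuffling changes the denominator, so their verdicts can be opposite.
2. Save every random network's counts, and compare histograms, means, standard deviations and verdicts across runs. Edge switching builds each network from the last, so even 10,000 can understate the spread and exaggerate significance.
3. If runs differ, repeat with more switches before and between samples, to reduce correlation. If they still differ, record significance as unresolved.
4. Calculate p = (b + 1)/(N + 1), where b of N networks match or exceed your observation, because z-scores mislead for skewed distributions. Apply Bonferroni, since candidates are dependent.
5. Report the statistic, settings, fold enrichment, p-value and range across runs, so others can judge stability. How often runs disagree is unknown, especially for undirected networks, and agreement does not prove uniform sampling.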